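# Include phosphate when measuring corrector rescue of CFTR

In Ussing chambers, corrector-rescued F508del-CFTR gives less stimulated current without phosphate, in both Fischer rat thyroid (FRT) and primary human airway epithelia. With lumacaftor, expect roughly 2.5- to 4-fold less. Wild-type current does not detectably change, so normalizing to it should not remove the difference. A corrector can therefore look weak because of the buffer. Whenever you judge drug rescue of mutant CFTR by its current, check the recording buffer for phosphate.

## Why it happens

The effect probably involves sodium-coupled phosphate uptake. In airway epithelia treated with elexacaftor/tezacaftor/ivacaftor (ETI), phosphate enhances current in a sodium-containing apical bath but not in a sodium-free one. Sodium is the likely reason, though not an established one, and running both baths side by side will settle it.

One possible explanation for the larger current is that intracellular phosphate helps the mutant channel open. Alternatively, omitting phosphate salts may shift potassium, pH or free calcium.

## What to do

1. Include 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in Krebs-Ringer recording solutions. Expect larger stimulated currents, though not necessarily maximal or physiological ones.
2. Keep sodium in the apical bath, using 10 μM apical amiloride to suppress sodium channel current in airway cells.
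3. To check your system, mount corrected epithelia side by side in buffers with and without these phosphate salts, matched for potassium, chloride and pH. Stimulate, then compare CFTRinh-172-sensitive currents. More current with phosphate means your readout depends on it.
4. Report percent of wild-type as specific to the buffer. Remeasure phosphate-free results rather than applying a correction factor.

## How far it reaches

The effect extends beyond lumacaftor. In ETI-treated airway epithelia, phosphate increases the forskolin response, although the large rise in baseline current that ETI causes does not depend on phosphate. Check first with other mutations, tissues, buffers or phosphate concentrations, and don't assume that either buffer better predicts clinical response.

## When the usual approach is right

With strong stimulation (10 μM forskolin plus the potentiator P5), phosphate-free buffer is adequate for wild-type CFTR in FRT or airway epithelia, and for F508del-CFTR rescued at 27°C for 48 hours in FRT epithelia. Weak rescue recorded with about 3.6 mM phosphate and apical sodium can be read as usual.

If corrector rescue of F508del-CFTR looks weak in phosphate-free buffer, remeasure with phosphate and apical sodium before judging the corrector.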